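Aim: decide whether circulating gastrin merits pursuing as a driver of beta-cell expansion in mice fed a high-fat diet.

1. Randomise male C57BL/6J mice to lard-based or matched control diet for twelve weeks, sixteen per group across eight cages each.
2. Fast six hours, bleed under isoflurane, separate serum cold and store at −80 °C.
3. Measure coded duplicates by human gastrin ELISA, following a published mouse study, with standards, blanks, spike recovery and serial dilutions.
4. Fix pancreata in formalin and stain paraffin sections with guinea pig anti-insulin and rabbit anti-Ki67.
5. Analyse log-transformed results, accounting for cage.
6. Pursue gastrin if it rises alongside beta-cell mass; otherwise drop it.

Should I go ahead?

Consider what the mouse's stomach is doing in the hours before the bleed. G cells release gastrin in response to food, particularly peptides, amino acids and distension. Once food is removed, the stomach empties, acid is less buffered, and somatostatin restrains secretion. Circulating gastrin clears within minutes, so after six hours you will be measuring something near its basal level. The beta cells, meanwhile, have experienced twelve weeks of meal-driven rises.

That limits the conclusion to sustained elevation, but an equal fast is a reasonable first screen because it removes the noise of recent meals. It also means measuring gastrin at its lowest. Since a flat result ends the project, would this kit show a real rise at those levels?

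Its antibodies were chosen for human gastrin, which differs in sequence from the mouse hormone. If they recognise mouse gastrin poorly, or serum background swamps a weak signal, both diets could read alike despite a true difference. Your checks could all pass in that event. Standards and spikes show that added human peptide is measurable, and a cross-reacting substance can dilute linearly. Nor does publication show that the kit responds when a mouse's own gastrin rises. I cannot say that it fails, but nothing planned would reliably tell you.

Before committing the cohort, test sera from about four mice with known high gastrin, such as animals on sustained omeprazole with verified acid suppression, against four matched normal mice. Require clear separation, and dilute the high sera towards normal to confirm that a doubling is detectable. If the kit fails, use a mouse-validated radioimmunoassay, and drop gastrin only on an assay that passes.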